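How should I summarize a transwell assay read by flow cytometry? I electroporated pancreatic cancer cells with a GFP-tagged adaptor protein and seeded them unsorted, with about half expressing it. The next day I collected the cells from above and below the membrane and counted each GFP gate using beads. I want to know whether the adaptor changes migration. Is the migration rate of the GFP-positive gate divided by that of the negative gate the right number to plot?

That ratio can point in the wrong direction. Your gates separate the cells on screen, but they spent the night in one insert, touching and sharing medium. If the adaptor mainly mobilizes surrounding cells, the ratio falls below one even while total migration rises.

Run separate inserts of cells electroporated with GFP alone, matching density and percentage positive. For each insert, calculate M = cells below / (cells above + cells below). Then plot these differences for each independent electroporation:

- The overall effect is M(all, adaptor) − M(all, GFP alone). Lead with this.
- The effect on neighbors is M(negative, adaptor) − M(negative, GFP alone).
- The effect in expressers is M(positive, adaptor) − M(positive, GFP alone), including whatever their neighbors do to them.

Normalizing your ratio to the control's ratio will not rescue it, because the responding negatives remain in the denominator.

The negative gate can also hold dim expressers and cells that shed the plasmid. Call a shift there consistent with a neighbor effect until you have reproduced it in dye-labeled, never-electroporated cells added to both cultures.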